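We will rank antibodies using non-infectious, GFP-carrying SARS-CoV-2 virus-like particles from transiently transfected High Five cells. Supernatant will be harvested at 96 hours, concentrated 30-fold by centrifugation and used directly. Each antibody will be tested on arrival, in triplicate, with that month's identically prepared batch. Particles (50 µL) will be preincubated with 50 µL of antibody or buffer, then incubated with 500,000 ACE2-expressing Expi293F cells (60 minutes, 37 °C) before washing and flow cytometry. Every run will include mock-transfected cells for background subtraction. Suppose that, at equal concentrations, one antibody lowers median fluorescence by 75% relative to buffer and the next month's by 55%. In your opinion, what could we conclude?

Each antibody is tested with a different particle batch, so any batch difference will look like an antibody difference. Normalizing to buffer would take care of this if batches differed only in brightness, but they are likely to differ in more than that.

Transient transfection yields can easily vary by roughly twofold under one protocol, and dosing by volume carries that variation into the assay. More spike can deplete free antibody or push cell binding towards saturation, both of which reduce apparent inhibition. Centrifugation also collects fluorescent vesicles and debris, in amounts that depend on cell health at 96 hours. Mock-transfected cells help correct for nonspecific sticking, but they cannot correct the spike dose.

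The gap is small enough for this to matter. Residual binding is 25% versus 45%, which on a simple inhibition curve corresponds to only about a 2.5-fold shift in apparent potency. Batch differences, together with a new month's ACE2 expression, could plausibly produce that. Triplicates share the batch and so cannot reveal it.

Store the antibodies and run dilution series side by side on one titrated batch, including a common reference antibody in all later runs. For now, you could conclude that both antibodies reduce particle binding, but you could not say which is the better blocker.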